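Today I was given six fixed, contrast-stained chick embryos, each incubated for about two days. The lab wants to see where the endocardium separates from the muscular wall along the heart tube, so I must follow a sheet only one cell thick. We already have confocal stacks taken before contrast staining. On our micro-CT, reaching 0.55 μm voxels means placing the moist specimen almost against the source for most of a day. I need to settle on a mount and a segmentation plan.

My main concern is all those hours beside the source. Radiant heat could soften edges and collapse the very sheet I need. A rigid mount and a long wait will not keep that heat out, and drift correction cannot restore deformed tissue.

I will set each embryo in just-melted cocoa butter in a plastic straw about 4 mm wide, which will support it and keep it moist. Then comes the essential step of wrapping a few snug layers of reflective Mylar over the embryo's position. I will fasten them outside the field and check clearance through a full turn. After equilibration, I will compare same-angle projections several minutes apart, adding layers or distance if movement continues.

The butter should look uniform despite its crystals, so I will start segmentation with a simple threshold. I will confirm the endocardium by histology and compare lumens with the confocal stacks, because even sharp images can show shrunken tissue.

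Support for the wrapping is limited, so I will scan one spare both ways. The wrapped scan goes first, since heat damage may persist.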